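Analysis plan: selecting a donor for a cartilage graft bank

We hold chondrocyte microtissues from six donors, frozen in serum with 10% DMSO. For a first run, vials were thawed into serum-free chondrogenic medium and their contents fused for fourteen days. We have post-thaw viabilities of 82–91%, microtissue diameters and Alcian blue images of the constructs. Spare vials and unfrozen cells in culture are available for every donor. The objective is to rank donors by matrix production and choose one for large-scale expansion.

Each staining value arises from both the donor's capacity to make glycosaminoglycan and the condition of the surfaces that fused. Direct thawing into serum-free medium can kill surface cells, presumably because the oncotic pressure exerted by proteins falls abruptly. Those surfaces become persistent, weakly stained seams. Ranking the first run could therefore reward tolerance of the wash instead of matrix production.

The viabilities do not exclude this. For uniform cell density, a shell of thickness t in a sphere of radius R holds 1 − (1 − t/R)³ of the cells. A microtissue 400 µm across would remain about 86% viable with its outer 10 µm entirely dead.

We will proceed as follows.

1. We will inspect existing images for pale interfaces, but base the ranking on newly thawed vials, because further culture cannot be relied on to repair seams.
2. We will thaw at 37 °C and use warm solutions throughout. Each 1 mL vial will be washed in 10 mL of DMSO-free medium with 90% serum, removing DMSO while protein remains high. This is the essential change.
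3. Microtissues will spend five minutes in 50% serum and five in 10% serum before washing and resuspension in serum-free chondrogenic medium.
4. A pilot will compare this treatment with direct dilution and never-frozen microtissues, matched for donor, age and oxygen. Supporting evidence is preliminary, and extra washes also alter DMSO removal, so we will measure the benefit without claiming a mechanism.
5. Confocal live/dead imaging, with an ethanol-killed control, will locate dead cells. Resazurin alone will not decide acceptance, since its signal can drop in viable thawed tissue.
6. We will fuse for fourteen days at 2% oxygen, preferably using five-day microtissues, because 20% oxygen and older tissue also impair the joints.
7. We will inspect interfaces and rank donors by mean Alcian blue-positive area fraction in stepwise-washed constructs, reporting replicate variation and never-frozen values alongside.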